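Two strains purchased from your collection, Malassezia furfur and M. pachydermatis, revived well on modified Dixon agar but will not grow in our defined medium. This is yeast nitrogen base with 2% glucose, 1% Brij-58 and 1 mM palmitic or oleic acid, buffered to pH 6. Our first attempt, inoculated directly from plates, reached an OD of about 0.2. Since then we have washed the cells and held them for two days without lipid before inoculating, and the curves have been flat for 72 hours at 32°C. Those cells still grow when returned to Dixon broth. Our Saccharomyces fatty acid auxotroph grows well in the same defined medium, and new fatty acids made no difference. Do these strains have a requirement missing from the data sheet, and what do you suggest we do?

The likeliest problem is the Brij-58. It suits Saccharomyces, but lipid-starved cells of these species fail to grow on fatty acids carried in it, even at lower Brij concentrations. Whether it inhibits them or fails to deliver the lipid is unclear. Your initial OD of 0.2 probably reflects lipid carried over from the plates.

Replace it with 1% Tergitol NP-40 (not Nonidet P-40), which allows growth on either acid. Prepare 10 mM fatty acid in 10% Tergitol, warm to dissolve, filter and dilute tenfold, rewarming palmitate stocks before use. Keep your starvation step, which both species tolerate. Inoculate at OD600 0.1, and use a Tergitol-only control and a second passage to exclude carryover.

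Strains and base media can differ, so run both detergents side by side at 32°C. Expect growth in Tergitol within about three days.

If that fails, run the following for seven days. Try palmitate, oleate and an equal mixture at 0.05, 0.2 and 1 mM, keeping Tergitol constant. Alongside, test your base with 0.5% Tween 40 plus 0.5% Tween 80, alone and with 0.2% casamino acids.

Growth only at lower doses indicates toxicity, while growth only with mixed lipids suggests that one is insufficient. If casamino acids help, substitute a defined amino acid mix.

Should everything fail, use modified Dixon broth and omit its components one at a time, treating each species separately because their lipid preferences differ.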